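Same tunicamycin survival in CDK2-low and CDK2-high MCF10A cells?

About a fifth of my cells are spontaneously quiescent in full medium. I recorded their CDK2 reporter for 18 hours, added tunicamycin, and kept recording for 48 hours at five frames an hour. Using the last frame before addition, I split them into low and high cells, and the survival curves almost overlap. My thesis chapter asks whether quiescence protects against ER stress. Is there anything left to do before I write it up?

Reclassify your lineages from their entire traces into three sets: quiescent beforehand, quiescent only after tunicamycin, and cycling throughout. Stress can move most cycling cells into that middle set, whose good survival then gets credited to your "high" group. If two thirds move and gain full protection, you see just a third of the true difference.

Count a move when the cytoplasm-to-nucleus ratio sinks below 0.6 without division, or daughters stay at 0.5 or lower from three hours post-anaphase. Calibrate on untreated cells, decide about split sisters beforehand, and discount dips immediately preceding death.

Show three Kaplan–Meier curves and the set sizes with your existing plot, ending lineages at their last death. Verify the pattern with weights halved at each division. Since moving requires staying alive, also classify survivors at one time after most moves and compare only what follows.

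Then test p21-null cells, which lack spontaneous quiescence, against parental cells with and without drug. Greater drug-specific death supports protection, although p21 has other jobs. None of this demonstrates lasting regrowth.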